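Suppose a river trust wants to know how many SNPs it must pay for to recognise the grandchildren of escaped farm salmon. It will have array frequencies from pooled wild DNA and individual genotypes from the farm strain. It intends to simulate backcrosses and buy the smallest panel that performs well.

Array pools exaggerate salmon divergence, by about 6% at selected markers. Thus pooled Fst ≈ 1.06 × individual Fst, and simulated fish inherit that excess. Removing it requires closer parental frequencies.

Measure your own gap by typing one pool's members individually. If pooled Fst is higher, try this unproven precaution. Move wild frequencies of 0 and 1 to 0.025 and 0.975, then replace each wild frequency f with the first Beta(200f, 200(1 − f)) draw nearer the farm value. Confirm that Fst falls, and size the panel to pass both with and without the shift.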